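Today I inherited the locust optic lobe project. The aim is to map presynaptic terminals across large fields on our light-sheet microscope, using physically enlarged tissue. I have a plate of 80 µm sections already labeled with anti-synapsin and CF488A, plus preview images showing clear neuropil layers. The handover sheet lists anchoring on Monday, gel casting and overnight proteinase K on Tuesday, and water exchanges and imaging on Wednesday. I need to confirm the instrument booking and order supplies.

I should move that booking. The previews show the brightness before gelation and digestion take their share, and even threefold swelling will spread the remainder over 27 times the volume. A light sheet reduces bleaching, but it cannot replace missing dye.

My instinct says that digested tissue is useless for antibodies, yet a second application can recover considerable signal. I will order enough for two rounds. On Wednesday I will remove the protease with PBS washes and start anti-synapsin again, at the dilution and duration used originally. After washing, the gels get CF488A secondary at 1:250 for two days at 4 °C, another wash, and then the water exchanges. That puts imaging in the following week.

I only know of qualitative support from honeybee, so I will split one locust brain among a single stain, a full repeat, a secondary-only repeat and a control without any primary. I will compare background-subtracted means at equal settings and depths, each multiplied by its gel's expansion factor cubed. If the repeat adds only background, I will drop it.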